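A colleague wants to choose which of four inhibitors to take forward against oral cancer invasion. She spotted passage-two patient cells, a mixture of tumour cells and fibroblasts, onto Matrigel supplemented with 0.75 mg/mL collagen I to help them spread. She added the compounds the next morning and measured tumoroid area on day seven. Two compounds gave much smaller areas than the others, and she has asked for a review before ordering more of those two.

These areas cannot yet support a ranking. Collagen stimulates fibroblasts to contract the matrix, often wrecking it after roughly five days. A small tumoroid may therefore reflect a shrunken gel, while a compound that relaxes fibroblasts could leave a larger one and look ineffective. Inspect the images for retracted gel edges, including those of the vehicle wells.

The screen should be repeated without collagen, since no lower concentration is known to be safe. Set 30 µL of 4 mg/mL Matrigel per well of a 96-well plate for two hours, then spot 5,000 cells in 5 µL on top. Let the feed provide the invasive stimulus by combining one part complete Endothelial Cell Growth Medium 2 with one part centrifuged, filtered supernatant from cancer-associated fibroblasts. Use one pooled batch for all compounds.

These conditions have been tried on only a handful of isolates, so confirm that her untreated wells invade and remain intact through day seven. Then rank the inhibitors against vehicle on both area and outline complexity, perimeter²/(4π × area).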